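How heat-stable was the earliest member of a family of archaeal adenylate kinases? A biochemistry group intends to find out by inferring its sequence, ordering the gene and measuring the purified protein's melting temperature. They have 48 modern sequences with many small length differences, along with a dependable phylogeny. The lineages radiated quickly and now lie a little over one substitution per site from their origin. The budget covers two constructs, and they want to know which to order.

The decisive step is to base the first construct on a MAFFT L-INS-i alignment (`--localpair --maxiterate 1000`), or E-INS-i (`--genafpair --maxiterate 1000`) if there are several separately alignable domains. The need for care follows from how the sequences arose.

A rapid radiation leaves little shared history. Each long branch then collects its own substitutions and indels, obscuring which residues correspond. An aligner can err by merging unrelated residues or by separating homologous ones. Reconstruction treats every column as a possible ancestral position, so separation can turn one original residue into two. This is probably why underalignment does more harm than overalignment. Spurious residues can alter folding, so the melting temperature may reflect alignment error.

It might seem to follow that the correct guide tree will help. For PRANK it does, throughout the tree. For PAGAN and Clustal Omega it helps most nodes but can substantially harm the root. That exception has no established explanation, and both it and MAFFT's lead over phylogeny-aware aligners are known from limited simulations.

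The procedure is therefore as follows.

1. Estimate height, shape and gap frequency from a draft alignment, and locate the target. On a star-like tree, expect every aligner to fail near height 2.0 with 0.05 indels per substitution, or at deep nodes near height 1.0 with 0.125.
2. Build the MAFFT alignment, avoiding default FSA as a substitute.
3. Build a PRANK alignment guided by the phylogeny. If PAGAN or Clustal Omega is required, let it compute its own guide.
4. Apply marginal reconstruction and likelihood-based indel inference to each untrimmed alignment, on the dependable phylogeny.
5. Record disagreements as uncertain, and question any ancestor much longer than the other or the modern kinases.
6. Resolve close choices by simulating on this phylogeny with plausible indel rates. Align each pipeline's root to the true root and calculate 1 − (extra residues + missing residues + mismatches) / pairwise alignment length.
7. Order the MAFFT and PRANK ancestors. If their melting temperatures differ materially, the stability conclusion depends on the alignment.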